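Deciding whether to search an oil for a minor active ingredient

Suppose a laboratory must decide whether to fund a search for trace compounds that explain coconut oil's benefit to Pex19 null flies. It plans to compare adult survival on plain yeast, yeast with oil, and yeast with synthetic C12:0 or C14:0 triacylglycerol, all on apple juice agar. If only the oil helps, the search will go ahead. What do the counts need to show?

A quick run on standard plates would wrongly suggest that these fats cannot rescue by themselves.

Each plate yields a survival fraction, adults divided by starting larvae. Write its mean as S(diet, agar). A supplement's measured benefit is then

B(diet, agar) = S(diet, agar) − S(plain, agar).

Reading B as a property of the fat assumes that the agar affects both terms equally and cancels. That assumed step fails for nipagin, the routine antifungal. Removing it does not raise survival on plain yeast, but does raise survival on the synthetic fats. Their B is therefore about zero with nipagin and positive without it. The oil's B is roughly 0.3 even with nipagin, so it cannot expose the failed assumption.

It follows that both terms must be measured on nipagin-free agar. Start with 5% supplement and five fresh plates of 25 first instars per condition, retaining the oil and feeding healthy flies identically to detect harm. Leave the search unfunded until the synthetic fats have been judged on that medium.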